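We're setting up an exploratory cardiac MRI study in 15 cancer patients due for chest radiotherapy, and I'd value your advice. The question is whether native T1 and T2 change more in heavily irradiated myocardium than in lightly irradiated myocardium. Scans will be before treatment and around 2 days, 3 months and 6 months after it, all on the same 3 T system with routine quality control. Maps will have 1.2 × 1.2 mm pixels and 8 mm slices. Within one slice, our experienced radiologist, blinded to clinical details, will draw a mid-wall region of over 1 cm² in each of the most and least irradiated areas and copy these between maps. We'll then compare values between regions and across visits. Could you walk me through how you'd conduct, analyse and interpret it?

Your design suits an exploratory study. Make the main outcome each patient's change from baseline in the high-dose region minus the change in the low-dose region, separately for T1 and T2.

Register the radiotherapy dose map to the baseline MRI, choose the slice and regions, and record each region's mean dose. Keep the sequences, cardiac phase and slice position consistent across visits. Use motion correction, exclude artefacts by preset rules, and record heart rate and systemic treatment.

Hand placement could mislead if regions picked up blood or fat, or shifted systematically between visits. Here, each covers roughly 70 or more pixels, sits in the mid-wall away from those borders, and is drawn by one experienced, blinded reader. Copying keeps sampling consistent between maps, with the usual visual check of alignment. Stable differences between locations cancel when you subtract baseline, and small remaining placement differences should mainly add scatter rather than create a dose-related trend. Your drawing method is adequate.

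For analysis, plot every patient's trajectory, then fit a mixed model with region, categorical visit and their interaction, accounting for repeated measurements within patients. The interaction answers your question. Report the paired difference in change at each visit in milliseconds, with 95% confidence intervals. Choose one primary visit for each measure beforehand and treat the others as exploratory. With 15 patients, you have roughly 80% power for a difference of 0.8 standard deviations of that paired contrast.

A greater early rise in both T1 and T2 in the high-dose region would fit oedema or inflammation. A later T1 excess with normal T2 would be compatible with fibrosis, without proving it. Similar changes in both regions would point towards a global influence, such as chemotherapy. If there is no clear difference, the confidence interval will show how large an effect remains possible and help size the next study.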